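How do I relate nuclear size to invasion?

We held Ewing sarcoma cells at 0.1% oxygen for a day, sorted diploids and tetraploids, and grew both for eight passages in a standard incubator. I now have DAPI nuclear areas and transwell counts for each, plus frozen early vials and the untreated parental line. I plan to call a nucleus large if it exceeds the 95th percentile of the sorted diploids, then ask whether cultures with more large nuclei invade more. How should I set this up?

Best answer: Your areas come from descendants of cells that all went through severe hypoxia, and the sorter recorded only their DNA content that day. Cells collected as diploid can develop enlarged nuclei over later passages in normal oxygen, possibly through delayed cytokinesis failure, while never-hypoxic diploids stay unchanged. By passage eight, both your fractions may be enlarged. Your cutoff would then be too high, and you could wrongly conclude that invasive cultures contain few large nuclei.

The most important change is to take the cutoff from cells that were never exposed.

1. Sort diploids and tetraploids from both exposed and unexposed cultures, using a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M. For your existing data, unexposed parental cells are the fallback reference.
2. Image all four fractions and the parental line after sorting, every few passages, and when you seed the transwells.
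3. Calculate log2(area / reference median) for every nucleus, with passage-matched, unexposed diploids as the reference. Doubling volume at constant shape gives about 1.6 times the area, or 0.67 on this scale.
4. Choose shared histogram bins from the pooled values, allowing for large nuclei in both exposed fractions. Report each median ratio and the proportion above the reference's 95th percentile.
5. Confirm that the reference held steady. If the exposed fractions overlap, use early measurements to see which moved. Your frozen vials can help.
6. Verify ploidy by DNA cytometry or chromosome counts. Check starting purity and repeat the sort independently, since contaminating tetraploids could take over a diploid culture.

Then plot invasion against the proportion of large nuclei at that same passage, marking exposure and passage on each point. Similar nuclei need not mean similar behavior. Evidence for this drift is limited to nuclear size in a single line, so let your time course show whether it happens in yours.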